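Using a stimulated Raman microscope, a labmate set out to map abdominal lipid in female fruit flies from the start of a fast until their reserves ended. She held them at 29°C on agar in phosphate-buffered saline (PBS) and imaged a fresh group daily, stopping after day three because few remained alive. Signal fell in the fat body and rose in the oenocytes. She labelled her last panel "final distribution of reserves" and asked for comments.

The last panel probably shows an intermediate stage. PBS can end a fly's life while reserves could still sustain it, cutting the series short whatever the microscope. In longer fasts, oenocyte droplets dwindle, and small droplets form in nearby fat body after roughly five days.

To see this, she should switch to mineral agar based on the holidic diet, where some flies reach about ten days, and image through day seven at least.

For each litre, she should melt and sterilise 20 g agar, then buffer it at 60°C with glacial acetic acid (3 mL), KH₂PO₄ (3 g) and NaHCO₃ (1 g). CaCl₂·6H₂O (250 mg), MgSO₄ (250 mg), FeSO₄·7H₂O (25 mg), ZnSO₄·7H₂O (25 mg), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg) follow from their own stocks. The quantities deserve checking against the diet's protocol.

These timings have limited backing. A survival pilot alongside PBS, water agar and acetate-free mineral agar at equal pH will show how far her strain can go. She should also quantify triglyceride and glycogen near death before writing that reserves have ended.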